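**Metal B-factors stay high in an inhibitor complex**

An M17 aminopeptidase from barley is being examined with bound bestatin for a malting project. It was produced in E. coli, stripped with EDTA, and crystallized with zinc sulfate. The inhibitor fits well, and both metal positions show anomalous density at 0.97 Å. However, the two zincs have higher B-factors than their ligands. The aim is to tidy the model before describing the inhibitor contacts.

**Possible cause.** Both positions may still contain manganese acquired during expression, which can withstand stripping and added zinc. Refinement compensates for its five fewer electrons by inflating zinc's B-factor. Manganese also scatters anomalously at your wavelength. Such retention is sparsely documented, and partial zinc occupancy looks similar, so measure before adjusting anything.

**Diagnosis.** Check a back-soaked crystal for fluorescence at 5.90 keV (manganese) and 8.64 keV (zinc). From this same crystal, obtain datasets at 0.98 and 1.305 Å with Friedel mates kept apart. Compare model-phased anomalous difference maps at identical resolution, using visible sulfurs for calibration. A peak that collapses roughly fivefold beyond the zinc edge indicates zinc. One that strengthens about 1.6-fold suggests manganese, provided fluorescence excludes iron, cobalt, nickel and copper. An intermediate change may reflect both metals.

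**Remedy.** For manganese, change the atom type and use Mn–O distances of 2.15–2.2 Å. For confirmed zinc, refine each occupancy. Either way, look for ligand-like B-factors and flat residual density. If beamtime is unavailable, compare existing metal and sulfur peaks, request elemental analysis, and label the metals provisional.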